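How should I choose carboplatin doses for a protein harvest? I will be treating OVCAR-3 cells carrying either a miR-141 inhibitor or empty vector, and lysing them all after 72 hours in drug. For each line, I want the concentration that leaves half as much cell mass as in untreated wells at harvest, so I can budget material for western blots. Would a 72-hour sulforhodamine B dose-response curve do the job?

A 72-hour curve is the standard approach, and its weakness is that it can miss carboplatin resistance. With miR-141 inhibited, OVCAR-3 cells look as sensitive as controls at that point, yet are over 10-fold more resistant after 120 hours. Anyone wanting to claim that the inhibitor leaves sensitivity unchanged needs the longer exposure.

You, however, are lysing at 72 hours. Your question is how much material will be in the well at that moment, and a protein stain at the same moment answers it directly. A five-day IC50 would give you a dose for a different experiment.

Seed both lines at the same number of cells per unit area that you will use for the harvest. Add a carboplatin dilution series, keep untreated wells for each line, and fix and stain at 72 hours. Subtract the blank, divide by each line's own untreated signal, and fit the curves across independent repeats. Read off the concentration that gives 50% of the untreated signal in each line, record it as a 72-hour value, and dose your harvest dishes with it.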